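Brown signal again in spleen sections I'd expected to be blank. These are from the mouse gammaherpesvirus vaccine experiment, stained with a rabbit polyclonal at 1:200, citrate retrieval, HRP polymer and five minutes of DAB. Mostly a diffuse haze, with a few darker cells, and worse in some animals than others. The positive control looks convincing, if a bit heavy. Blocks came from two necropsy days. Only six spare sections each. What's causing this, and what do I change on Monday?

My best bet is too much primary antibody, given the haze and heavy positive control. The darker cells may reflect endogenous peroxidase, and fixation differences could explain the variation between animals.

First sort your existing slides by necropsy day. On Monday, use three sections from one bad block, with positive controls alongside:

- Run the primary at 1:800. If the haze clears and the positive holds, you have your fix.
- Omit the primary. Remaining signal implicates peroxidase, pigment or the polymer. Check that the polymer is rabbit-only, since dual mouse/rabbit reagents stain mouse immunoglobulin and plasma cells.
- Use haematoxylin alone. Brown granules here are pigment, usually haemosiderin in red pulp, and a red chromogen avoids the confusion.

For the immunostains, block with fresh 3% hydrogen peroxide for ten minutes and 5% goat serum for thirty, keeping retrieval and DAB unchanged. Do further titration on uninfected spleen to save your spares. If haze persists, preabsorb the antibody with uninfected spleen powder. If it tracks necropsy day, check fixation times and compare within days.

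If these mice were challenged, a few crisp, primary-dependent cells could be real, since vaccination may not prevent splenic infection. Check those animals by viral qPCR or in situ hybridisation for the viral tRNA-like RNAs.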